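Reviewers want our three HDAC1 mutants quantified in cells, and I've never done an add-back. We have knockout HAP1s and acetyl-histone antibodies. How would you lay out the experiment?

I'd make stable lentiviral pools of the knockout carrying empty vector, wild type, your three mutants and catalytically dead H141A, with parental cells alongside. The dead control matters because HDAC2 compensates for HDAC1 loss, and inactive HDAC1 can displace it from shared complexes, pushing acetylation above vector.

First, blot parental and knockout cells for H3K9ac, H3K27ac and H4 acetylation, since the difference may be small. A few hours of 300 nM trichostatin A provides a positive control.

If you have a usable window, use C-terminally FLAG-tagged constructs, transduce at an MOI near 0.3, and select for about a week, typically in 0.5 to 1 µg/mL puromycin. Aim for parental HDAC1 levels, blot HDAC2 too, and match ploidy, because HAP1s drift diploid. Harvest three independent transductions at the same time point and density. Quantify 1 to 2 µg of acid-extracted histones by fluorescent western against total H3, and show each mutant relative to wild type and H141A, with vector plotted separately.

If the window is too small, deplete HDAC2 with siRNA for 48 to 72 hours, keeping it brief because losing both enzymes kills cells. Failing that, assay deacetylase activity in FLAG immunoprecipitates, using H141A to estimate the contribution from associated HDAC2. Blotting these for SIN3A and MTA2 also reveals assembly defects.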